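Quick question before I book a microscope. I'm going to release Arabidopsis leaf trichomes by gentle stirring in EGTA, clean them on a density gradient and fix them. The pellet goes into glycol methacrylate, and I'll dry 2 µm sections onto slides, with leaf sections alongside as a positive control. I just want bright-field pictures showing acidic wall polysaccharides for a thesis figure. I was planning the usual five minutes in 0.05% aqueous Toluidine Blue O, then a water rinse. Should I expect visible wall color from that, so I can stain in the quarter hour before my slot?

Aqueous Toluidine Blue O is a stain for cut plant tissue, and it works because the cationic dye can reach exposed walls and bind their ionized acidic groups. An intact trichome would be a doubtful subject, since its cuticle excludes aqueous dye. These trichomes, however, will be sectioned at 2 µm, far below their diameter, so the wall is exposed directly at the cut face and the cuticle no longer controls access.

The resin could be a second barrier if it were a hydrophobic epoxy, which usually calls for heat and alkaline stain. Glycol methacrylate is hydrophilic and admits aqueous Toluidine Blue without being removed. Sections of this thickness are routine for it, and although thin sections absorb less light, mature trichome walls are much broader than those of ordinary leaf cells and should be easy to resolve in bright field.

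The remaining question is whether the binding sites survive isolation. EGTA frees trichomes by withdrawing calcium from pectin at their attachments, and some loosely held pectin may be lost. Gentle chelation is nevertheless far from an exhaustive extraction of a thick wall largely covered by cuticle. Removing calcium also leaves the carboxyl groups of the retained pectin available to the dye. Some change in intensity is possible, which would matter for measuring native pectin content but hardly for an illustrative figure. Likewise, phenolic material may make some regions bluer than the pinkish purple typical of acidic polysaccharides, without making them invisible.

The accompanying leaf sections already provide a way to recognize a faulty stain solution, so a separate trial would add little. With the sections dried onto slides beforehand, five minutes of staining, a rinse and a few minutes for drying or mounting fit the time available.

Visible wall color is a sound expectation. Book the microscope and stain as planned in the quarter hour before the slot.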